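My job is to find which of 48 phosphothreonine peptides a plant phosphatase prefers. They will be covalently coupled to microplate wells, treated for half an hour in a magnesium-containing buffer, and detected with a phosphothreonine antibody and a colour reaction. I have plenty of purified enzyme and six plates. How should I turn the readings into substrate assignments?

Peptide washing off is hardly a concern with covalent coupling. But if I just compare wells with and without enzyme, I change protein load along with activity, and the consequences of load will look specific. Yeast with faulty lipid synthesis illustrate this. They collect α-synuclein into spots, but do the same to a normally harmless protein given a membrane anchor, because they handle membrane cargo badly in general.

In my wells, lingering enzyme could cover the epitope and make untouched peptides look preferred. Inactive phosphatase can generate abundant, unexplained hits on slide arrays, so I suspect plates too, though that needs checking.

I won't equate weaker colour with dephosphorylation. Each peptide gets buffer, enzyme and a matching concentration of catalytic mutant, and shared hits get investigated. Parallel wells get an antibody against the enzyme to reveal retention. Then I'll react the leaders, one random non-hit and a known substrate in solution, stop timed samples with 1% trifluoroacetic acid, and assign substrates only where HPLC shows product.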